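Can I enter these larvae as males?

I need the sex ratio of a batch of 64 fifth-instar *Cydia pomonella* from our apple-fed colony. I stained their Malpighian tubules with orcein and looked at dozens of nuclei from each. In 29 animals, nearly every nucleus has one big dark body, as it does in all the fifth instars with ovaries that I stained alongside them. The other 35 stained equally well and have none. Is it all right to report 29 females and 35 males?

Hastily marking those 35 as undetermined because they are late larvae would throw away a sound result. You can report them as males.

The worry about older caterpillars applies when females stop showing a clear W chromatin body as their nuclei become highly polyploid. That happens in *Lobesia botrana*, where the body is easy to see in the third instar but tiny or missing in large fifth-instar nuclei. With that moth, or one nobody has checked, a clean negative could be a female, and you would turn to younger larvae or the gonads.

Your animals are codling moths, in which the body stays large and single at high ploidy. Your females with ovaries confirm that this holds for your colony, stage and staining. A female among the 35 would therefore have been obvious across dozens of nuclei.

Calculate the female fraction in the ordinary way, as 29/64, or about 45%. State the species, instar and controls in your methods. You need neither a correction nor another round of dissections.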